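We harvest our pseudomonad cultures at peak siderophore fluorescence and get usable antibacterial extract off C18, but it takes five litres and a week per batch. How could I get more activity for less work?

I'd start by harvesting at peak antibacterial activity. Fluorescence tracks pyoverdine, but C18 collects plenty of other metabolites, so you may be timing and optimising for the wrong compound.

1. Check your recovery. Assay twofold dilutions of supernatant, flow-through and 20, 50 and 100% methanol eluates at equal culture equivalents. Active flow-through calls for more sorbent or a lower loading pH. If activity separates from fluorescence, stop using fluorescence as your guide.
2. Run one time course in 50 ml cultures, sampling at 12, 24, 48, 72 and 96 hours and your usual harvest. An early plateau could save days.
3. In parallel, compare glycerol with glucose, 20 with 28 °C, and low iron with 50 µM added iron. Keep flasks a fifth full for aeration, and assay extracts alongside medium blanks, remembering that iron carryover can mask activity.
4. Scale the winner to one litre, and replace column loading with stirring the supernatant with 20 g/l washed XAD-16 or HP-20. Rinse with water and elute with methanol, checking recovery against C18 once.

Resin added during growth can help if the compound degrades or limits its own production. If plates give much better inhibition than broth, extract agar lawns instead.

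Start each batch from frozen stock, because gac mutants accumulate in pseudomonad cultures and often lose antibiotic production while still fluorescing brightly.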